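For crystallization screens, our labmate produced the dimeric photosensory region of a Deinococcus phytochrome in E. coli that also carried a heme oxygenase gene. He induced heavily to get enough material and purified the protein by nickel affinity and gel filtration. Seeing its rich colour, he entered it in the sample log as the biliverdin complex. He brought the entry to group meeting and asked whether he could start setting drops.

That entry could describe mostly empty protein as a complex. Heavy induction can leave chains unfilled, probably by outpacing biliverdin supply, and a loaded minority still gives strong colour. He should also express with tenfold less inducer, then examine both batches by denaturing intact-protein LC-MS. Covalently loaded (holo) chains weigh about 583 Da more than empty (apo) ones. Summing over both elutions and assuming similar ionization, occupancy is holo/(apo + holo). The size of the effect is uncertain for this protein, so those measurements should guide which batch he screens.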